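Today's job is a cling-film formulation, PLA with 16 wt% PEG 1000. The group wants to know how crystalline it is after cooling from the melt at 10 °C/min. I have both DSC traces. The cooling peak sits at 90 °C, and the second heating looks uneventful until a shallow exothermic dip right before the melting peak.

I should treat the cooling crystals as α and reserve α′ for reheating gains. PEG pushes α formation below 100 °C, and that dip may reflect α′ that grew quietly during reheating.

So I will integrate cooling specific heat above the liquid baseline, from the melt, per gram of PLA, divide by 45.7 + 0.74T − 0.0011T² J/g (T in °C), and keep the maximum. At 90 °C that divisor is 103, against 79 for α′, which would raise my answer by about 30%. My assignment remains an inference until I get diffraction on cooled film.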